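A sandwich antibody assay is meant to detect small amounts of lipoarabinomannan, a bacterial glycolipid. Yet the purified molecule is detected more sensitively after mild alkali treatment, probably because this removes esters from the antibody sites. In general, a binding signal depends on the target's chemical state as well as its quantity.

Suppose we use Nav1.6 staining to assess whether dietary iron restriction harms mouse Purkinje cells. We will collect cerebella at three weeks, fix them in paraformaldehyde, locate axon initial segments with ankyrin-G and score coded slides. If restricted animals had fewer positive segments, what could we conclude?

This count also relies on binding to a chemically altered target. Nav1.6 corresponds to the glycolipid, and fixation probably covers sites as the esters do. Undercounting can differ between groups despite coding, so we might blame the diet for losing channels that are still there. In mutant mice, such a deficit can vanish with glyoxal and a better antibody, though their separate contributions are unknown. We could not yet claim even reduced levels. Since we introduce the suspected obstruction ourselves, we change the preparation instead of stripping it.

1. Perfuse new animals with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0. Postfix overnight.
2. Pilot antibodies until nearly all control segments are positive.
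3. Locate segments by the surrounding Kv1.2-positive pinceau, since ankyrin-G crowds the granule layer. Confirm that both groups have pinceaux.
4. Compare positive percentages per animal.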